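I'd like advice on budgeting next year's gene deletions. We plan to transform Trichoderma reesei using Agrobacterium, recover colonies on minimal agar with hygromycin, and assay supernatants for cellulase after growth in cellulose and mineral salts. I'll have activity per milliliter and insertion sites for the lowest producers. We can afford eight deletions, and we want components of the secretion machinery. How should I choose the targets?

Sort the low producers by growth first, since a mutant that cannot grow in mineral medium gives little cellulase however well it secretes. Minimal selection is no guarantee against that. After Agrobacterium transformation of Fusarium oxysporum, it recovers some mutants that cannot grow on the same medium alone. This isn't established for Trichoderma, so test your own hits.

1. Make bacteria-free, single-spore cultures of every hit and the parent on rich medium. Wash the conidia and adjust to 10^7/ml. Take most care here, because the test must show what each strain does unaided.
2. Spot 2 μl, well apart, on potato dextrose agar and your minimal agar without antibiotic or supplements. This is the decisive comparison.
3. Also spot sole-carbon plates containing 0.17% Yeast Nitrogen Base without amino acids or ammonium sulfate, 1.5% agar, and 1% sucrose, glycerol, ethanol, malic acid or citric acid, with the acids at pH 6.0. The Fusarium recipe uses 50 mM KNO3, but substitute your usual ammonium salt for T. reesei and read only plates that support the parent.
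4. After 7 days at 25°C, compare diameters and appearance with the parent. Normal growth throughout makes auxotrophy unlikely.
5. If a hit grows well on rich agar but poorly on minimal, first try amino acids, vitamins and nucleobases, in pools and then one by one. If that agar contains nitrate, try ammonium too. See whether cellulase returns along with growth, which would point to nutrition.
6. If it struggles only on particular carbon sources, suspect a utilization defect. If it struggles everywhere, express activity per unit biomass before judging it.

Spend the eight deletions first on genes from mutants that grow normally yet release little enzyme, and follow up those whose independent deletion reproduces the low activity.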